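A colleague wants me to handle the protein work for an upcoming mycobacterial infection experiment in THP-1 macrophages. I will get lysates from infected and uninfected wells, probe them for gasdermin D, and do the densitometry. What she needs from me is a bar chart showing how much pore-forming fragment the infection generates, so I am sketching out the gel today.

I should expect two bands at 30–32 kDa from these infected cells, with only the upper matching the pore-forming fragment. Two different GSDMD antibodies recognize both, so size and antibody agreement won't identify it for me.

My 12% Bis-Tris gel therefore needs one extra lane, holding differentiated THP-1 cells after LPS (100 ng/mL for 4 hours) and then nigericin (20 µM for 30 minutes). Only the band running level with that lane's fragment goes into the fragment bar. I'll chart the other separately as unassigned, and tell her whether counting it changes the answer.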